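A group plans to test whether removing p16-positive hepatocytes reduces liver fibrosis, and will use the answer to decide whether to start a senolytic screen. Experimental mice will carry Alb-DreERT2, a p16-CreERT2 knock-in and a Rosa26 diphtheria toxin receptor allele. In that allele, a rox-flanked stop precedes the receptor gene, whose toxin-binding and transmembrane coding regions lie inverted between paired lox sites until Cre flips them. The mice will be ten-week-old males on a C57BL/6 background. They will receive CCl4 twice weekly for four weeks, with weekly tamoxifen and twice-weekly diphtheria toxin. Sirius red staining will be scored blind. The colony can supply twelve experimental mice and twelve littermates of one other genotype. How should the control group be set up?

Your control should reproduce everything that could alter fibrosis except the loss of p16-positive hepatocytes. Tamoxifen can affect liver injury, and repeated diphtheria toxin may have effects of its own, so both groups need both. The real choice is which allele to omit.

Leaving out p16-CreERT2 looks natural, since the receptor then stays inverted. However, a knock-in at that locus may disrupt or reduce expression from one p16 copy, depending on its design. Because p16 helps restrain stellate cell proliferation, your experimental mice could then scar differently without any ablation, either mimicking an effect or masking a benefit. Activated Cre can also stress cells. Both arms should therefore carry this allele.

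Leaving out the receptor allele matches both recombinases, but it misses another risk. Cre will flip the cassette in p16-positive macrophages, endothelial cells and stellate cells too, leaving only the stop to protect them. Any leak could kill those cells and change fibrosis, which you would wrongly credit to hepatocytes.

Leaving out Alb-DreERT2 matches p16 dosage, Cre activity and any such leak, while the intact stop should keep hepatocytes resistant. It leaves Dre itself unmatched, but I consider that the smaller risk, as there is less reason to expect it to affect scarring. Dre acting alone should not sensitize hepatocytes, because the toxin-binding and membrane-anchoring regions remain inverted.

I would use twelve male littermates carrying p16-CreERT2 and the receptor allele, at the same copy numbers as the experimental mice, but lacking Alb-DreERT2. House them with the experimental mice and give identical CCl4, tamoxifen and toxin. As one precaution, co-stain the final livers for p16 RNA and cell-type markers to confirm selective hepatocyte depletion, since inefficient double recombination could produce a false negative.

I am fairly confident that this is your best single control and expect it to develop ordinary CCl4 fibrosis. Whether ablation will reduce that is open, and a null should count against the screen only if depletion is confirmed.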